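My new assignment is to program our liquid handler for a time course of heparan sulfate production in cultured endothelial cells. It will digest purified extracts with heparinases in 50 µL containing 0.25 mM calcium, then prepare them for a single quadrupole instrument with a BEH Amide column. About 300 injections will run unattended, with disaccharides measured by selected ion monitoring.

Most people would program heating and filtration alone, since that stops and removes the enzymes. Yet calcium gets through, presumably explaining the rapid loss of BEH Amide resolution reported without EDTA. My detector cannot distinguish merged isomers. I will have the robot dispense 5.6 µL of 25 mM EDTA between digestion and heating, for 2.5 mM final. The deck gets regenerated cellulose filter plates, as polyethersulfone and polypropylene risk polymer contamination. Support for this is limited, so recurring control injections will tell me whether separation holds.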